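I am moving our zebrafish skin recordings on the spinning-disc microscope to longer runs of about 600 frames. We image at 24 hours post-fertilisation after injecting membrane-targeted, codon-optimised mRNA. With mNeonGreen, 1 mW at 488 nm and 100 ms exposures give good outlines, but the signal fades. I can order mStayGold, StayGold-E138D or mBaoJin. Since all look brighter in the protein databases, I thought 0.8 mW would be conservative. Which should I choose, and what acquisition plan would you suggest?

Choose mStayGold and start at the full 1 mW. In embryos like yours it is only about as bright as mNeonGreen, and what you gain is slower bleaching. E138D is about half as bright and would need roughly 2 mW, more than twice your proposal. mBaoJin also needs an increase, which you should measure.

Database values describe purified molecules. They leave out how much protein folds, matures and persists in the fish, although the exact cause of the shortfall is unknown. A spinning disc cannot change that supply. These starting values come from a single confocal system, so check them on yours.

1. Build each candidate and mNeonGreen with the same targeting tag and codon optimisation.
2. At the one-cell stage, inject about 40 pg of each green mRNA together with 40 pg of equally tagged mScarlet3 mRNA. The red signal corrects for uneven injections.
3. At 24 hours, capture three fields in each of about 20 embryos per construct, holding power, exposure and camera settings constant.
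4. Subtract each channel's laser-off background, divide mean green by mean red, and average the fields for each embryo. Compare constructs with Kruskal–Wallis and Dunn's tests.
5. Divide the candidate's mean ratio by mNeonGreen's to obtain B, taking B as 1 if they are indistinguishable. Below saturation, set the power to 1 mW divided by B.
6. Verify that camera counts and outline quality match your usual images.
7. Record several hundred frames in triplicate at several powers and normalise each trace to its first frame. Compare fading at matched initial signal, since equal power flatters a dim protein. Note the power after the objective and the illuminated area.

Do not hold back power on a dim variant to protect it. E138D should outlast mNeonGreen even at double power, although the bleaching evidence is thinner, which makes the last step worthwhile.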